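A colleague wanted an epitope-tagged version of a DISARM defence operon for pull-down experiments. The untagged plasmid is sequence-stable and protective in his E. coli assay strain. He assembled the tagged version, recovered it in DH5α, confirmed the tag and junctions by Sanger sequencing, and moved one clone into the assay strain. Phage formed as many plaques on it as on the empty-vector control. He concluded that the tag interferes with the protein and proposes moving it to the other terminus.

Rejecting the tag now could mean discarding a perfectly good design. Most of this plasmid has never been read, and it passed through a host whose tolerance of the active operon is unknown. If the system harms that host, disabled copies would be favoured and would remain disabled after transfer. This is a known risk with one BREX operon in DH10B. Whether it applies to DISARM in DH5α needs checking.

The most useful change is to repeat the assembly and introduce it straight into the assay strain, even if far fewer colonies grow. He should rebuild the untagged plasmid in parallel, fully sequence several clones of each, and sequence his original clone too. Assorted lesions in both builds would call for another host, whereas lesions only in tagged builds would implicate the tag.

He can then repeat the titrations with at least three biological replicates, including untagged, empty-vector and gene-deletion controls, and calculate protection as empty-vector titre over test titre. Moving the tag is justified if an otherwise flawless plasmid still fails to protect.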